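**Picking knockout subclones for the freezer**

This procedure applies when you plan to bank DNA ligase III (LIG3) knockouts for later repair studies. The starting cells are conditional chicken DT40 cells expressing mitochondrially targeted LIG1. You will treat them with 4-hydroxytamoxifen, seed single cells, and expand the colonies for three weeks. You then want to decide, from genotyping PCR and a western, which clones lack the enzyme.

Three weeks of growth from a single cell is the deciding detail. Even twenty doublings dilute the founder's protein about a millionfold, whatever its state of activity.

LIG3 blots are troublesome just after induction, when chicken cell extracts lose ligation activity by days 2 to 3 yet retain the band. Labs' results on this vary, which is why short induction experiments call for blotting and assaying the same extracts. Expanded clones are long past that stage, and ordinary screening applies.

1. Genotype each clone by PCR. This separates clones that excised the allele from those that escaped.
2. Blot each candidate beside the untreated parent, with the usual loading control. The parent shows where LIG3 runs, and the loading control shows that an empty lane contains sample.
3. Discard clones with a LIG3 band. Inherited protein is gone by now, so a band means that the culture still makes it.
4. Freeze the clones that show excision and no band, and enter them in the inventory as LIG3-null with mitochondrial LIG1.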